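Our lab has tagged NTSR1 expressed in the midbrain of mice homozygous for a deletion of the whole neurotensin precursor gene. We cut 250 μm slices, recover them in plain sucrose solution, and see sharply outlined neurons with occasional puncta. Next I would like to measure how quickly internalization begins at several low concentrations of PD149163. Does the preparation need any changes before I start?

A baseline image reflects whatever ligand the receptors have already met. In ordinary mice, slicing probably releases neurotensin and triggers early internalization, which is the reason for holding such slices in the antagonist SR48692. Your animals lack the precursor for both neurotensin and neuromedin N, so they have neither peptide to release. The sharp outlines fit with that.

Keep your present recovery. An antagonist would have no released neurotensin to block, and its residue could distort the very onset times and low-dose responses you want.

Place each slice in carbogenated ACSF at 31–34 °C, collect a reference stack, and apply a single concentration. Sample every few minutes at first, then less often out to an hour. Express vesicle-sized puncta as a change from that slice's reference count. Image vehicle slices on the same schedule to reveal bleaching or drift, and use 10 μM PD149163 as a positive control. Define onset in advance as a sustained rise above the vehicle range. Swap out agonist-exposed tubing between runs, and treat the mouse as your replicate.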